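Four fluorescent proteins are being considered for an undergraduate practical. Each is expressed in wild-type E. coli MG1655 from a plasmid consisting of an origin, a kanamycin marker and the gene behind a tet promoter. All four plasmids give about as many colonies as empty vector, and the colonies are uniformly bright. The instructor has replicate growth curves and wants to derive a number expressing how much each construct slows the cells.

The usual measure compares growth with a control, and it can mislead when TetR keeps partly repressing an induced promoter, holding protein below an inhibitory level. Here neither host nor plasmid encodes TetR, so expression is already unrepressed and the comparison holds.

Exponentially growing cells follow N(t) = N(0) × exp(kt), so the slope of the natural logarithm of blank-corrected optical density against time is k. The fractional growth cost is therefore 1 − k(construct)/k(empty vector). Calculate it for each replicate. A value indistinguishable from zero means no detectable slowing at this expression level.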